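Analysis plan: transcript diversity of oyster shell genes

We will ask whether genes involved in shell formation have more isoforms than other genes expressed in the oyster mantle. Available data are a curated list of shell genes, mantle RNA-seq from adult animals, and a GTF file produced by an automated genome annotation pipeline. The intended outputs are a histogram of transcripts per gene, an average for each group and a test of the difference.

The first decision is whether the largest counts can be read literally. A pipeline may retain only a limited number of transcripts per gene, making its maximum mean "at least this many". Ordinary averages would then understate the richer group most and would usually narrow the gap we want to measure.

1. Before any filtering, we will count distinct transcript IDs for every gene in the GTF and list the frequency of each value.

2. We will suspect a limit if the frequencies stop suddenly at a small or round value, particularly with an excess of genes there. Long reads or a second annotation, if available, will show whether those genes have further isoforms. Shape alone cannot confirm the cause. If the tail fades into a few isolated high values, all eligible genes will be retained and the ceiling provisions below will lapse.

3. The background will be other mantle genes passing the same expression filter as the shell genes. Membership does not depend on transcript usage, so single-isoform genes are eligible in both groups.

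4. The histogram will finish at the ceiling, C, with its final bar labelled "C or more". We will state the proportion of each group in that bar.

5. Means will omit ceiling genes from both shell and background groups and will be described as applying only to genes below C. This removes ambiguous values, but it pushes the means lower still and is not a demonstrated correction for bias. The omitted genes will remain in all expression analyses.

6. We will perform a permutation Wilcoxon test, reassigning group labels within expression strata. One run will omit ceiling genes, and another will include them tied at the highest rank.

Should the runs lead to different conclusions, we will report that the answer rests on genes with uncertain counts. All claims will concern annotated isoforms, which need not match those the mantle produces.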